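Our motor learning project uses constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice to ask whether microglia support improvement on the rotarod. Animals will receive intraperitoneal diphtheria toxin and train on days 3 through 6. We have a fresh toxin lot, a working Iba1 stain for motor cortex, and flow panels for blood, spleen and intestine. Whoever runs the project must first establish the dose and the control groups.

1. Look up both driver genes across organs, or stain for them, before choosing tissues. Always include lung. Its interstitial macrophages strongly express Tmem119 and Cx3cr1 in adults, so our existing panels could look normal while these cells are gone.

2. Rank candidate populations by current Cre protein and Cx3cr1 activity. A lineage reporter also records past expression, so labeled cells, such as peritoneal macrophages, need not die.

3. Give single doses of 0, 50, 150 and 500 ng per mouse, and inject receptor-negative littermates to reveal effects of the toxin itself. Expect lung depletion at roughly a tenth of the dose that reduces microglia. Simply increasing the dose until cortex responds would pass that point unnoticed. Escalate or repeat only if microglial loss is insufficient.

4. Collect brain and peripheral organs together on days 1, 3 and 7, and during training. After a low dose, the lung cells fall within a day and recover in about a week, so a final harvest alone misses them.

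5. Gate lung populations separately, because plentiful alveolar macrophages conceal the loss. From live CD45-positive cells, set aside F4/80-positive, CD11c-high alveolar macrophages. Next take low-side-scatter cells positive for CD11b and F4/80. Divide CD64-positive interstitial macrophages by CD206 and CD64-negative monocytes by Ly6C. High doses can reduce these monocytes too. Count neutrophils and eosinophils to assess inflammation.

6. Compare absolute counts across doses. If none affects microglia alone, add a low-dose rotarod group, after confirming lung depletion with intact microglia throughout. Impairment in that group argues against microglial loss as the sole cause, although other high-dose effects remain uncontrolled.

7. Recheck lung if you switch methods. Inducible Tmem119-Cre may still target it, CSF1R inhibitors act peripherally, and brain delivery needs separate validation.

The dose gap is approximate, so retitrate each lot. Neither near-complete microglial removal at 500 ng nor a behavioral effect of lung macrophage loss is established.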